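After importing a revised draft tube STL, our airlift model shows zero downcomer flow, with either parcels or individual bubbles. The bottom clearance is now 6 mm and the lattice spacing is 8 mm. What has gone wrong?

The lattice has almost certainly sealed the gap. With 8 mm cells, a 6 mm clearance can contain no fluid nodes, so the draft tube joins the floor whichever bubble model you use. A vertical slice through the solid and fluid cells will confirm it.

First check that 6 mm is intended, since it is very tight and a shifted STL origin could explain it. If it is right, use about 1 mm spacing, and check at 0.6 mm before trusting the circulation rate.

Going to 1 mm everywhere means 512 times as many cells, so refine locally if your solver allows. Otherwise, widen the modelled gap to four or more cells and add a resistance there, matched to the pressure loss from a small, finely resolved model of the real gap.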